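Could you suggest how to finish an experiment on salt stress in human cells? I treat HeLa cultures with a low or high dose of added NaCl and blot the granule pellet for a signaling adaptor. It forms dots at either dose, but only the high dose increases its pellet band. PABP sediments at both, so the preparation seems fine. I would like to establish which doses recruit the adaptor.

Repeat the experiment with half of the dishes crosslinked between treatment and lysis. Weak stress may create associations that dissolve during extraction while PABP still sediments, making recruitment seem exclusive to high salt.

Give those dishes, including untreated controls, 1% formaldehyde on ice for an hour, stop with 0.1 M glycine, and wash. Fractionate beside the unfixed set and reverse the crosslinks before blotting. A low-dose pellet-to-supernatant ratio above the fixed untreated one supports recruitment. These conditions come from sparse yeast evidence, so shorten fixation if a normally soluble enzyme sediments.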